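**Handout: Before counting replicates**

Watching a stepped polymer film flatten is meant to reveal its viscosity. On a nonstick coating, the film also slides. A model that prohibits sliding still fits well, but explains the speed with a viscosity that can be severalfold too low. Generally, excluding a real effect corrupts the parameters that remain.

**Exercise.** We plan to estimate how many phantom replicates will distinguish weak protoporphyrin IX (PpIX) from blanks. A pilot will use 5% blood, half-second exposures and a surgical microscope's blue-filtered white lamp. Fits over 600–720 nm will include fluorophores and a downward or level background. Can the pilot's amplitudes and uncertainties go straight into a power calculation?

**Solution.** An upward background is prohibited here, as sliding was in the film. Yet reflected lamp leakage rises with wavelength and can outweigh autofluorescence. The misfit widens uncertainties and probably lowers weak PpIX amplitudes, so the calculation would probably demand too many replicates.

The film needs a separate calibration because sliding mimics low viscosity. A line and a PpIX peak differ in shape, so they can be fitted together. Use b₀ + b₁(λ − 660)/60 with b₁ of either sign, keep fluorophore amplitudes nonnegative, and check blank residuals. Judge detection against each pixel's 99.99% confidence half-width, then calculate replicates from the refitted signal and its scatter between independent phantoms.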